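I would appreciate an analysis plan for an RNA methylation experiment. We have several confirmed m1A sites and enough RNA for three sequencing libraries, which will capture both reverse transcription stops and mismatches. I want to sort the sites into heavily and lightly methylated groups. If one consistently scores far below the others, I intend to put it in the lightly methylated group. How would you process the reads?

Score each site by counting the reads that stop or mismatch there and dividing by all reads that arrive, whether they stop or continue. Begin by regarding that score as a plausible floor on occupancy, the fraction of molecules methylated.

A high score therefore supports heavy methylation, but a low score fits either light methylation or heavy methylation that is poorly detected. In yeast 25S rRNA copied with SuperScript III, two equally methylated sites give very different signals despite apparently similar neighbouring bases. How common this is in other systems is not established, and agreement among your libraries would not rule it out.

For any pair on which a conclusion rests, prepare RNA samples containing just one m1A site each, since digestion destroys positional information. Measure their occupancy by nucleoside liquid chromatography–mass spectrometry against an isotope-labelled standard, and sequence those same preparations. Signal and occupancy ratios that disagree beyond measurement error reveal unequal detection.

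Name your groups "strong signal" and "weak signal", and require independent evidence before calling any member lightly methylated.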